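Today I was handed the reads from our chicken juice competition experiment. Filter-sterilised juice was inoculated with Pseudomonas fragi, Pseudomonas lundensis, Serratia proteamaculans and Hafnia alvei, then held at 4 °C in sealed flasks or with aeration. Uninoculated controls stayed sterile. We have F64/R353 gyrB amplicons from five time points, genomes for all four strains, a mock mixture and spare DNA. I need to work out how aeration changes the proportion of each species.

All four organisms are Proteobacteria, and they went into a sterile medium. That settles how I should count. In Firmicutes such as Carnobacterium and Leuconostoc, these primers also amplify the paralogue parE, which often supplies most of a species' reads. With those organisms I would have to sum both genes to avoid a severalfold undercount. Proteobacteria yield only gyrB with this primer pair, so there is nothing to add here, and the ordinary gyrB analysis is right.

1. I will trim primers, filter for quality, denoise, merge read pairs and remove chimeras.
2. I will extract gyrB from the four genomes, trim each sequence to the amplicon, and label it by species. Having the actual strains means I do not need to allow for unknown diversity within species.
3. I will assign variants to these references, choosing a cutoff that cleanly separates the two Pseudomonas species. Any abundant unmatched variant gets a broader search in case a flask was contaminated.
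4. For each sample, I will calculate abundance as a species' gyrB reads divided by all gyrB reads.
5. I will compare the mock's observed and expected proportions, because even a single-copy gene can amplify unevenly between species.
6. On a subset of extracts, I will check genus totals against 16S. If the difference between the two pseudomonads matters, I will use species-specific qPCR. That means multiplying each proportion by total bacterial load, regressing against the qPCR estimate on log scales, and inspecting residuals by species.
7. I will plot the proportions over time for sealed and aerated flasks, showing the variation among replicates.

I will describe the results as semiquantitative relative abundances, remembering that a falling share need not mean a falling cell count. The standard gyrB pipeline can go ahead unchanged.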